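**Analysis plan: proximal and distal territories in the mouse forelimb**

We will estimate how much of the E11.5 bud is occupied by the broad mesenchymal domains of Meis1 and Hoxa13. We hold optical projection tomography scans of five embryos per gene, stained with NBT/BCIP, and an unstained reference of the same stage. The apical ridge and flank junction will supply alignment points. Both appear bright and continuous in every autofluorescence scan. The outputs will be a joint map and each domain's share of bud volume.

We will register the existing scans by the standard procedure. Chromogenic detection would be a concern if dark stain concealed a thin epithelium used for landmarks, because its signal would then tend to map into underlying tissue and create false overlap. Our landmark tissues are visible throughout, and we are measuring broad territories, so there is no reason to restain with fluorescence.

Landmarks will go on the ridge, at the flank junction and at fixed proportions along each axis. For every embryo, we will fit a thin-plate spline to the anatomical channel, confirm that the outline matches the reference and use that warp for the expression channel.

The five volumes for each gene will be combined by their voxelwise median, which limits the influence of an unusual embryo. Each domain's share will be its number of positive voxels divided by the number in the reference bud, with the threshold stated. Mean maps will accompany these to show fuller extent. We will report position and size, without comparing absolute staining intensity between embryos.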